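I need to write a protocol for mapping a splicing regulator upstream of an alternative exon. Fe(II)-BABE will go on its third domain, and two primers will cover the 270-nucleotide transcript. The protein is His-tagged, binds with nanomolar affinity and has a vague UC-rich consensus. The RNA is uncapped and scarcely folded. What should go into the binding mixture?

A vague consensus and a scarcely folded target mean plenty of passable landing places. Unless something else occupies them, a binder will use them, however well it likes its best site. With only protein and RNA in my tube, I could get cuts at every passable UC patch and lose the regulatory contact among them.

So I'll resist my instinct to exclude everything that scavenges radicals. Dilute nuclear extract can give cleaner maps, probably through competition for those patches, though the evidence is slim.

My starting mixture will be 0.1 µM snap-cooled RNA, 9% splicing-competent extract, 1 mM ATP and 20 mM creatine phosphate, with conjugate at 0.9 or 1.2 µM. I'll duplicate it without extract, include mock-conjugated cysteine-free controls for both, and write up whichever version consistently gives the strongest cuts relative to its control.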